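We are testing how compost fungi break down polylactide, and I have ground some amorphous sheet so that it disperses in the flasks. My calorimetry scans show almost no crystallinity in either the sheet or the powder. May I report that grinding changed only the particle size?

First compare their glass-transition step heights. In PET, grinding can make mobile amorphous material rigid and less degradable at unchanged crystallinity, and this shrinks the step.

On calibrated, replicated first heatings, divide the midpoint gap between extrapolated baselines (W/g) by the heating rate (K/s). Divide this by the heat-capacity step of fully amorphous, melt-quenched polylactide to get the mobile fraction. Whatever is neither mobile nor crystalline is rigid. Require all three fractions to match the sheet within uncertainty.

Polylactide may behave differently, so also compare degradation of equally sized cold-ground and uncooled powders.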